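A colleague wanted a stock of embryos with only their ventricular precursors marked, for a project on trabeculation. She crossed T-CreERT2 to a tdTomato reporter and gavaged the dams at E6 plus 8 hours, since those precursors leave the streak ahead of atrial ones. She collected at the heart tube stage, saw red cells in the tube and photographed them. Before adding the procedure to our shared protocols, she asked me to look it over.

The photographs cannot establish specificity, because the atria have yet to form. She should collect at E12.5 and measure the labelled fraction of myocardial area in each chamber.

I would expect atrial coverage to be around triple the ventricular figure. Her dose remains active for a day or more, and atrial precursors pass through the streak only hours behind ventricular ones. By then T drives more CreERT2, which probably outweighs the decline in drug. That explanation is correlative, but she can check the rise by staining both stages together for the oestrogen receptor domain and comparing nuclear signal. Gavaging a day before T appears would leave few marked cells, with no assurance that they were early ones.

For her purpose, I recommend a driver that atrial precursors lack: Foxa2-CreERT2, induced at E6 plus 21 hours. She should budget for roughly one-tenth ventricular coverage and some negative hearts, and accept label in outflow tract, endoderm and axial mesoderm. The protocol can be shared once she has checked the formed atria.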